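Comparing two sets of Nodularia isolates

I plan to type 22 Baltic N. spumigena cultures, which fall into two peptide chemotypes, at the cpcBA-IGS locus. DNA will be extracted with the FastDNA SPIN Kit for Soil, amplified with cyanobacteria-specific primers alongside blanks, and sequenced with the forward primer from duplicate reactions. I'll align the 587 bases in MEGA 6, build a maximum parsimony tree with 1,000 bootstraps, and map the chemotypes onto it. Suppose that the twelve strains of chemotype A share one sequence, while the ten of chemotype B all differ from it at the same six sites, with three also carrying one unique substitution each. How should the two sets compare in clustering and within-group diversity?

The alignment would contain nine variable sites. Six are parsimony-informative, and all six divide the strains in the same way, A against B. The other three are singletons, which lengthen individual terminal branches without grouping any strains.

The choice of maximum parsimony could matter if sites supported conflicting groupings, or if long branches had accumulated repeated substitutions. Here there is no conflict, and divergence is only about 1%, so corrections for multiple hits are negligible. Neighbour joining and maximum likelihood should recover the same split, differing only in arbitrary arrangements of identical or nearly identical sequences. A bootstrap replicate would omit all six diagnostic sites only about 0.2% of the time.

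Reading errors deserve a brief look because the diversity within B rests on three single bases sequenced in one direction. Agreement between duplicate reactions makes random polymerase or base-calling errors unlikely, provided the peaks are clean. Such errors could not plausibly produce six differences that track chemotype across 22 cultures.

The two chemotypes should therefore form two cleanly separated groups, with bootstrap support of about 99 to 100% for the branch between them, on a tree of nine steps with no homoplasy. Chemotype A will have one haplotype and zero diversity. Chemotype B will have four haplotypes, one shared by seven strains and three found once each, forming an unresolved star. Its haplotype diversity will be about 0.53, with a mean of 0.6 differences per pair and nucleotide diversity of about 0.001. Strains from different groups will differ at six or seven sites, or 1.0 to 1.2%, about ten times the average within B. Chemotype thus matches genotype at this locus, with B slightly more diverse than A, although an outgroup would be needed to say whether each group is a separate rooted clade.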